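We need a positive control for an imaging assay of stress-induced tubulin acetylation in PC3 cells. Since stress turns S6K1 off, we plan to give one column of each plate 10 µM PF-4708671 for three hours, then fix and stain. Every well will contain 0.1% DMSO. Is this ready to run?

Solvent effects needn't trouble you, since the DMSO is matched throughout. My concern is that you treat two ways of silencing a protein as interchangeable. An intervention can alter the protein's own modifications, and take other functions with them. In bacterially made AMPK, swapping a cysteine also removes a phosphate that supports drug binding, possibly by preventing an oxidation, so a functional enzyme can look unresponsive.

Here the overlooked modification is at Thr389, and your positive control will probably read below baseline, making a sound assay look broken.

Stress lowers both S6K1 activity and Thr389 phosphorylation, whereas PF-4708671 blocks the first and increases the second. On PC3 blots it reduces acetylated tubulin, perhaps because dephosphorylated S6K1 supports acetylation without catalysis. Use a real mTORC1-suppressing stress for that column. Before imaging, confirm by blot that it lowers phospho-Thr389 and phospho-S6 and raises the ratio of acetylated to total tubulin.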